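A trawler can dock, unload and leave while its transmitter is silent. Software that needs a position inside the port then merges two trips into one. Distances, speeds and landing receipts can expose the missing call.

Small immune cells from tumours pose a related difficulty. Leak distorts the reversal voltage of their tiny proton currents, so requiring the standard value would probably exclude valid recordings that their pH response could identify. Each rule demands evidence that some real cases cannot supply.

**Worked case**

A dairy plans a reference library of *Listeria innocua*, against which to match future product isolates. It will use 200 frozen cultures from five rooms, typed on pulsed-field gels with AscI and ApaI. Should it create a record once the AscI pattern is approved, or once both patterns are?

The first policy is better. Under the second, ApaI becomes the port position or reversal voltage on which recognition depends. Any strain lacking that pattern never enters the library, and will look like a newcomer whenever it reaches the product.

Whole *L. innocua* clones, even dominant residents, can be clear with AscI and untypeable with ApaI. Create records from AscI, and repeat failed ApaI digests once from fresh plugs beside a control known to cut. When the control and the plug's AscI digest work, add a second failure to the pulsotype as "ApaI non-typeable". Keep this distinct from "not tested", and confirm that searches return these records.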